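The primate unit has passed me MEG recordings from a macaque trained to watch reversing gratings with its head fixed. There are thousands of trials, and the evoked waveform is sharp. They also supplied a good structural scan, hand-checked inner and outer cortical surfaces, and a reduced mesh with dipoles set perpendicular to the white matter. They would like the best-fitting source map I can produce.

Where is my effort best spent? I could go back to the detailed mesh for better perpendiculars, or pool them over neighbourhoods. On human white surfaces of around 30,000 vertices, that buys about 10° of rotation when it takes about 15° to affect the fit. Aiming dipoles at their pial partners buys about 25°. Macaque columns need not meet the boundary squarely either, so I will try that first.

I need to redo the reduction so that both surfaces keep the same paired vertices and triangles. Then I will subtract each white coordinate from its pial counterpart, scale the result to unit length, and build new lead fields at the white positions.

I cannot assume human angles carry over to a smaller brain. I will measure the rotations with atan2(‖a × b‖, a · b), keeping both vectors pointing outward, and find our own detection limit by tilting simulated sources 7° at a time until free energy loses 3. On the real recording, beating the supplied model by more than 3 will justify switching.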